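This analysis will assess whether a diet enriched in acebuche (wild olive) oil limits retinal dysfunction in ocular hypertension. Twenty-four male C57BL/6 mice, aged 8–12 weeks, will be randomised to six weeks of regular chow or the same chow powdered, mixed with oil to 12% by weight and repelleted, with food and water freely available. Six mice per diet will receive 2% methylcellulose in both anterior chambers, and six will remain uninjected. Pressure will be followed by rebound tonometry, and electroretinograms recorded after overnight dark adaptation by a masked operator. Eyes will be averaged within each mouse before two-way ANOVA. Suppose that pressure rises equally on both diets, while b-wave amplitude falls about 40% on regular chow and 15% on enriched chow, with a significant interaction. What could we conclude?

Let's draw the four groups and ask what cancels. Injected eyes differ from uninjected ones in pressure, but also in puncture, inflammation and methylcellulose in the light path. Could a difference in clouding mimic protection? We would need one diet to leave substantially clearer eyes despite identical injections and equal pressures. Methylcellulose is largely transparent, and bright full-field responses tolerate modest light loss, so this is unlikely to explain 25 percentage points. Injection-related inflammation could, however, be part of the injury that the diet reduces.

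Next we check the denominators. If oil lowered the healthy b-wave, we could see a smaller fall without better function in hypertensive eyes. To give identical final amplitudes, the enriched baseline would have to be 0.60/0.85 of normal, roughly 30% lower. That is unlikely after six weeks, and our uninjected groups would reveal it directly.

Now we compare the foods. Adding 12% oil raises energy density by roughly a fifth and dilutes the other nutrients. Any effect of extra fat on vulnerability to injury would not cancel against uninjected mice, and could account for much of the benefit. But that fat is part of the diet we set out to test, so it limits our explanation without undermining the comparison.

We can therefore conclude that the enriched diet limited b-wave loss in this model, from about 40% to 15%, without reducing the measured pressure rise. Claiming something unique to acebuche would need a matched comparison oil, and claiming ganglion cell protection would need another readout, since the b-wave mainly reflects bipolar cell activity.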